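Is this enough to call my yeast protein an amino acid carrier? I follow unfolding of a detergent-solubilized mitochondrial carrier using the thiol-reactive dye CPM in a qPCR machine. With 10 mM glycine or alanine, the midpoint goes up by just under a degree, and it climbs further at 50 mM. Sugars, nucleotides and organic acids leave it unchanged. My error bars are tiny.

What stands out is that your only hits are glycine and alanine, at under a degree. As little as 10 mM of either can lift a carrier's midpoint by some 0.5–1°C nonspecifically. Reading unfolding with CPM does not remove an effect on the protein's stability. Small error bars, two similar hits, a dose response and plenty of negatives could all occur without recognition.

Borrow a few carriers that do other jobs, say the ADP/ATP, phosphate and dicarboxylate carriers, and check that they give clean CPM transitions. Run them beside yours at 0, 10 and 50 mM in the same buffer, detergent and lipid, using independent preps. Subtract each one's zero-additive midpoint and compare at each dose. My rough figure comes from a handful of carriers, so trust your own controls over it.

If everything moves about equally, you have no convincing candidate and need more compounds. If yours clearly stands apart, try uptake in proteoliposomes. Real glycine carriers exist, but it takes transport evidence to earn the name.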